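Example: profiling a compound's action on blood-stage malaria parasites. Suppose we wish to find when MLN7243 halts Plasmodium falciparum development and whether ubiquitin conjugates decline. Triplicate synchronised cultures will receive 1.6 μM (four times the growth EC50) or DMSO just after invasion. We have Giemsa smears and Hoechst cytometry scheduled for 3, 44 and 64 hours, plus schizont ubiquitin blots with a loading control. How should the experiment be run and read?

Let's follow the drug first. UBA1 joins MLN7243 to ubiquitin, forming an adduct that blocks the enzyme. Existing conjugates are then trimmed or degraded without replacement, so we expect the high-molecular-weight smear to fade. Could a related enzyme, such as the NEDD8 E1, cause the arrest instead? It would need comparable sensitivity inside the parasite. Given the compound's preference for UBA1 and a dose only four times the EC50, that is the less likely explanation. It also wouldn't change our measurements of when growth stops and whether conjugates fall.

Next we follow the ubiquitin to the blot. Red cells have their own conjugates, so we release parasites with saponin and wash them, then denature promptly with N-ethylmaleimide present to prevent chain loss. At the schizont stage, parasite material should dominate, which an uninfected-cell lane can check. Dying or younger parasites could also give a weaker smear, so we use a parasite loading control such as BiP and include a short treatment of already formed schizonts, before stage or viability can diverge much.

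We can therefore run the experiment as planned, keeping drug present and matching DMSO, haematocrit and starting parasitaemia, at roughly 1%. At 3 hours, both arms should contain similar rings. At 44 hours, controls should be multinucleate schizonts with high Hoechst signal, and by 64 hours they should have produced several-fold more new rings. In treated cultures, we expect few new rings and persisting arrested forms, most likely around the transition into or through schizogony. We read DNA content alongside morphology: low DNA means arrest before substantial replication, whereas high DNA without segmented merozoites means failed schizont maturation. Progress between 44 and 64 hours would indicate delay. Arrested cells still stain, so we count new rings separately from total positives. A weaker normalised smear alongside that block supports inhibition of ubiquitin activation, while proving UBA1 is the lethal target would take genetic evidence.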